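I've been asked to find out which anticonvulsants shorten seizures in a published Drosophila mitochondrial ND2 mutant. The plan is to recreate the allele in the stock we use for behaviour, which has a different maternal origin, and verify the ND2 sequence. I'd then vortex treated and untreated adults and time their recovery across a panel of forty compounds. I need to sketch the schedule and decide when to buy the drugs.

The drug comparison only works if the untreated mutants seize, and a correct ND2 sequence doesn't guarantee that in different mtDNA.

I'm thinking of CoI T300I, whose lethality at 29 °C disappears when CoIII residue 109 is proline instead of leucine, although either residue is harmless alone. Whether that rescue works through lipid binding or through enzyme assembly, the practical point is to choose the mother carefully. ND2 may or may not have a comparable partner, and typing CoIII 109 alone wouldn't settle it.

First I'll compare the complete mtDNA coding sequence of our behaviour stock with the published mutant's. If there are other differences, I'll try for a donor from the original maternal line, or failing that the closest match. Our behavioural background can come in through males while the females carry the chosen mtDNA.

Without a confirmed match, I'll schedule a small vortex test against controls with the same nuclear background, including the original mutant if obtainable. The drug order will then wait until my remade flies show clear seizures.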